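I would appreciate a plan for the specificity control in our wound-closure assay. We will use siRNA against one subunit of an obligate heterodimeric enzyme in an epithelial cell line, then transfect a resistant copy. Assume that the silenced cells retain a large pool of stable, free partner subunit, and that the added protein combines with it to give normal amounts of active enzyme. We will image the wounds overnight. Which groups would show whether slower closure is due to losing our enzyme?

Your single resistant construct is the right rescue. Adding back one subunit can mislead when it fails to rebuild enough working complex. ADAT3 knockdown in embryonic mouse cortex is such a case, and its rescue requires ADAT2 as well. Under your assumptions, however, free partner is plentiful and the added subunit already restores normal amounts of active enzyme. A partner plasmid has nothing left to fix.

Prepare four groups: non-targeting siRNA with empty vector, targeting siRNA with empty vector, targeting siRNA with the resistant copy, and non-targeting siRNA with the resistant copy. The last reveals any effect of overexpression. Keep total DNA and starting confluence equal, and confirm knockdown and re-expression by blot. Measure the fraction of each wound closed at a fixed time, across independent transfections.

If closure stays slow even though enzyme activity is restored throughout the monolayer, suspect an off-target effect and try an independent siRNA. If closure returns to the control rate, conclude that the phenotype is on-target. Go ahead with these four groups.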